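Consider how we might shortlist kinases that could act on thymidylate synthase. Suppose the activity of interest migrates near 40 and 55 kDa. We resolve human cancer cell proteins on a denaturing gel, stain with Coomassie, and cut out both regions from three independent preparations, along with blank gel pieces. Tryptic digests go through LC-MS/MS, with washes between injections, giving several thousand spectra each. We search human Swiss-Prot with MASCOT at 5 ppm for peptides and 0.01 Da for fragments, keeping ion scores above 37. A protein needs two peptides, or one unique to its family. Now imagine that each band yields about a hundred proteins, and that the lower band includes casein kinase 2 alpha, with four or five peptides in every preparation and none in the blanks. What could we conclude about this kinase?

My first question is whether so many spectra could produce this identification by chance. An ion score of 37 corresponds to a nominal random-match probability of about 2 in 10,000 per candidate peptide. A 5 ppm window leaves roughly tens to hundreds of candidates, so I might pessimistically allow a few dozen false matches per run. Spread over about 20,000 human proteins, that is roughly 0.002 per protein, against four or five peptides observed here in each of three preparations. Chance could add a marginal single-peptide entry to the list, but it cannot plausibly explain this one. The washes and empty blanks also make carryover unlikely.

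Could I be seeing a relative instead? CK2 alpha is about 45 kDa and alpha prime about 41 kDa, so either could fall in a slice cut near 40 kDa. They share some tryptic peptides, but many differ, and four or five will probably distinguish them. I can check that from the sequences already in hand.

I also wonder whether the instrument runs out of sampling time. Several thousand spectra for a hundred proteins gives a few dozen each on average, although abundant proteins take most. A scarce kinase could be missed, which limits the completeness of the shortlist without weakening this hit.

I would conclude that CK2 alpha is reproducibly present in the lower band and belongs on the shortlist. Whether it accounts for the activity is the next experiment, which I would do by testing purified CK2 on thymidylate synthase and seeing whether CK2 inhibition or depletion removes the activity from the extract.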